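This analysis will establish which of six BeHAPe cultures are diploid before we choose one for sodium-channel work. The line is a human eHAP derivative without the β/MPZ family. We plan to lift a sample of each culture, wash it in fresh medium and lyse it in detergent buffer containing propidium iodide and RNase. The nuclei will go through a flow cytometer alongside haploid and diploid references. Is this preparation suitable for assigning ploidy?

The preparation is suitable. BeHAPe cells do need special handling when they are headed for a patch pipette. Resuspending them in fresh medium makes their membranes bleb and spoils them for recording, so that work calls for conditioned medium, which keeps them smooth. These samples, however, go into detergent. The plasma membrane is deliberately dissolved, and the signal comes from dye bound to nuclear DNA. A bleb formed during the wash does not change how much DNA a nucleus holds.

Stain the samples and references under the same conditions, and collect fluorescence on a linear scale with fixed settings. Gate out debris, then exclude doublets using pulse area against width. Compare each histogram with both references. Haploid cultures have peaks at one and two genome copies, while diploid cultures have peaks at two and four. Haploid G2 nuclei overlap diploid G1 nuclei, so look for the one-copy peak to identify a haploid fraction.

We will wash in fresh medium as planned and choose a culture that matches the diploid reference.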